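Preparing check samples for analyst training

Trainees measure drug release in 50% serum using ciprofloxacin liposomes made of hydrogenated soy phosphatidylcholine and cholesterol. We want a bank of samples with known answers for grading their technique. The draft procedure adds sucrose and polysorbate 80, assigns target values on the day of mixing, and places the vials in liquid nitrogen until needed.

The targets are assigned before freezing, yet trainees receive thawed material. Freezing crystallizes the entrapped drug and cuts its release by about half, so correct work would fail.

1. Replace polysorbate 80, because sucrose does not reliably stop it agglomerating frozen liposomes. Polysorbate 20 and Brij 30 tolerate freezing, for reasons unknown.
2. Prepare 12.5 mg/mL drug in 90 mg/mL sucrose, about four times the lipid weight, with 0%, 0.05% or 0.1% polysorbate 20. These levels mainly vary the starting free fraction. Keep unfrozen portions for comparison.
3. Allow thirty minutes for equilibration before freezing 1 mL vials in liquid nitrogen.
4. Bring trial vials to room temperature, vortex, and watch for half an hour. Deposits or rising turbidity disqualify a batch.
5. Assign two targets from newly thawed vials: initial percent free drug, R0, and thirty-minute release, 100 × (R30 − R0)/(100 − R0). Use your own replicates, since the expected slowdown rests on little data.
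6. Have trainees thaw just before testing, because escaped drug can crystallize within a day at pH 6.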